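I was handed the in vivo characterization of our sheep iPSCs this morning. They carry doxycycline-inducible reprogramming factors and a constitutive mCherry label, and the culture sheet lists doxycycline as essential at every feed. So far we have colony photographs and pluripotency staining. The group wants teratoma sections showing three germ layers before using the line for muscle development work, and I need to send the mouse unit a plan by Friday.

My first instinct is two weeks on doxycycline and six off, but that assumes engraftment ends the need for the factors. It may not. Dependent pig grafts can halve in diameter within a week of withdrawal. If ours behave similarly, I could lose the sample and wrongly blame the line.

So I need bulk before I withdraw. I'll request six NOD-SCID mice on 2 mg/mL doxycycline water from injection, plus six on plain water followed just as long. Each treated mouse stays on until its tumor is almost 10 mm, welfare permitting, which could take seven weeks. Then I'll stop the drug, use calipers daily and harvest a week later. If the diameter halves or reaches 5 mm first, I'll harvest that day.

I'll want histology plus βIII-tubulin, smooth muscle actin and SOX17, each overlapping mCherry. That would support three-lineage potential after transgene-supported growth, though not complete reprogramming.

These timings are borrowed from limited pig evidence, so my first tumors must tell me whether they suit sheep.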